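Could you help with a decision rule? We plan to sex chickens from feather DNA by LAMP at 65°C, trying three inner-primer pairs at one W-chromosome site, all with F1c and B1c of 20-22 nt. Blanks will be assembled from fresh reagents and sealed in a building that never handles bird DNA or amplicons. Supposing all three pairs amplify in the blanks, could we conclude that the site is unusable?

Carryover would be most people's first thought, but your separate building makes it improbable.

Notice, though, that your three attempts share one assumption: that a segment folding onto its own strand needs as many bases as a free primer. Attachment probably makes fewer sufficient, and unnecessary bases may help primers build products from one another. Your F1c and B1c are such segments, so three failures could reflect their common length, and you would wrongly blame the site.

Cutting both stems to 12-17 nt often reduces LAMP background, though that needs checking for your target. Remove bases from both 5′ ends to make pairs of about 17, 15-16, 14 and 12 nt, with stem Tm descending from roughly 57°C to 40°C. Keep the other sequences fixed. Test every pair for 90 minutes with replicate positives and blanks, and keep the fastest of the cleanest. Change sites if none is clean.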